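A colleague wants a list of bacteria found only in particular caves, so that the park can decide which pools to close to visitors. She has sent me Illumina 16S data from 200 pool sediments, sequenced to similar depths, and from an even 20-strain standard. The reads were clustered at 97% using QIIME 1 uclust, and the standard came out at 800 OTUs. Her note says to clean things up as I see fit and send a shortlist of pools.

The shortlist depends on which rare OTUs I believe. False ones make ordinary pools look unique, while heavy filtering hides the special ones. Turning up the threshold until the standard gives 20 would tell me little, because it has no rare members to lose.

My first pass will exclude non-16S reads before clustering, followed by singletons, doubletons and OTUs below 0.00005 × total reads. Across 200 samples, even that requires a single-pool organism to reach 1% locally. I will tabulate losses per sediment at several thresholds, with cave names hidden, and relax the filter if credible local populations disappear.

If the standard still holds several times its true count, the processing needs fixing. I will examine its extras for chimeric joins and for sequences from the cave libraries, then redo the whole set with a denoiser, which should leave far fewer artefacts than uclust.

Foreign reads in the standard will also show how much to distrust faint detections. I will shortlist pools that remain distinctive at equal depth across thresholds.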